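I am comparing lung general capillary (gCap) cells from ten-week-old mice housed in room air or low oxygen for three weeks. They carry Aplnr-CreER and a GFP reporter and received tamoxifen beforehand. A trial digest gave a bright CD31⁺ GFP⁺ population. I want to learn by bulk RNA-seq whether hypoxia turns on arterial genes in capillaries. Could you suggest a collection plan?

Your reads will come from every collected cell in which the driver switched on GFP. Most are gCap cells, but roughly 4% of labeled cells in tissue lie in arteries and veins, including large ones. Imaging may overlook the smallest vessels, and sort purity is unmeasured. Your gate is therefore gCap-enriched, and recovering more arterial cells after hypoxia could mimic the induction you seek.

1. Gate live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets.
2. Try excluding CD157⁺ venous cells and selecting Kit-high cells to reduce arteriolar carryover. Set these candidate gates with fluorescence-minus-one controls.
3. Pilot-sort the parent, retained and rejected fractions from both groups.
4. Look for depletion of markers you did not sort on: Gja5 for arteries, and Slc6a2 and Amigo2 for veins. Gpihbp1 cannot establish purity, because labeled venules also express it.
5. Tighten the gates until contaminant markers level off or yield becomes limiting.

Injured gCap cells may lose Kit, so check the hypoxic rejects carefully. If separation fails, sequence single cells and identify gCap cells computationally.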